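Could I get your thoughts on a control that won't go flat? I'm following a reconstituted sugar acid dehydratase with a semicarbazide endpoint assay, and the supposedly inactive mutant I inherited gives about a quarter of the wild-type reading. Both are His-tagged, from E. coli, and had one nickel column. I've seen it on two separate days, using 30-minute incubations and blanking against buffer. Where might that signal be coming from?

My first suspect is background that your buffer blank doesn't remove. The semicarbazone is read near 250 nm, where protein, nucleic acid, oxidized DTT and leftover iron and sulfide all contribute, and the substrate may contain carbonyl impurities. Next comes a host dehydratase carried through the single nickel column, since E. coli has several that act on sugar acids. Less likely, the mutant retains activity or the stock contains some wild type. Residual activity is more plausible if the mutation removes just one cysteine ligand of a [4Fe-4S] cluster, because reconstitution can sometimes refill the weakened site.

A time course will separate background from turnover. Quench wild-type and mutant reactions at 0, 10, 20 and 30 minutes, alongside no-substrate and no-enzyme controls, and take everything through the full semicarbazide workup. Spin before reading, and use quartz or a UV-transparent plate.

If the mutant starts high and stays level, it is inactive, and the controls will show whether the protein sample or the substrate is responsible. Desalt after reconstitution, replace the substrate if needed, and subtract a matched time-zero blank. A rise without substrate points to iron and thiol chemistry, which also calls for desalting, plus an incubated no-substrate blank.

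A signal that grows with time and needs both protein and substrate is real turnover. In that case, take an empty-vector lysate through the same purification and reconstitution. If that is active, wash the column more thoroughly with 30 to 40 mM imidazole and add gel filtration or ion exchange. If it isn't, repurify the mutant from a single colony on fresh resin, because shared columns can carry over wild type. I'd sequence the inherited plasmid now in any case. If it is a single ligand mutant, compare its spectrum and activity with wild type before and after reconstitution to see whether yours recovers. Activity that survives all this probably belongs to the mutant, and substituting the catalytic base, or all the cluster's cysteine ligands, should give you a better negative control.

Check that wild type is still linear at 30 minutes, too. If it plateaus early, a mutant with only a few percent of its activity could reach a quarter of the reading, so dilute the enzyme and compare initial rates.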